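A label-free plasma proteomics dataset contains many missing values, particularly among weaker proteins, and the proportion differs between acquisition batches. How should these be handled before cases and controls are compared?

I'd leave the values missing and model batch explicitly, because filling gaps with zeros or low values can turn batch differences into false hits.

1. Check that cases and controls share batches. No correction can rescue complete confounding.
2. Remove failed runs, log2 transform and median normalise using consistently detected proteins.
3. Keep proteins observed in about 70% of either group, requiring several values in both for intensity testing.
4. Fit limma with group, batch and relevant covariates, controlling the false discovery rate. Prefer proDA if weak proteins matter most, since it models intensity-dependent dropout.
5. Test proteins largely absent from one group as detected versus undetected, accounting for batch.
6. Check that hits agree in direction across batches, and confirm important weak ones with a targeted assay.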